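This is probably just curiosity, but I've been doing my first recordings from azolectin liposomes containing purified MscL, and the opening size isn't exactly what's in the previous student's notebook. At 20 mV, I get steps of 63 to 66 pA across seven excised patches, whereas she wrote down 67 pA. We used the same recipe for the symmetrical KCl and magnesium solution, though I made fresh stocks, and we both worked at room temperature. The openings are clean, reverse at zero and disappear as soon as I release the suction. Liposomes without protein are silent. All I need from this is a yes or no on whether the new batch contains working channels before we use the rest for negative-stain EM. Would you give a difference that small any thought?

Yes, the batch contains working channels, and I wouldn't give that difference any thought. Your steps correspond to 3.15 to 3.3 nS against her 3.35 nS, all in the expected range for MscL. Fresh stocks, a degree or two of room temperature or a millivolt of offset could each shift the current by a few percent. With clean, suction-dependent openings in seven patches and silent controls, you can go ahead with the EM.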